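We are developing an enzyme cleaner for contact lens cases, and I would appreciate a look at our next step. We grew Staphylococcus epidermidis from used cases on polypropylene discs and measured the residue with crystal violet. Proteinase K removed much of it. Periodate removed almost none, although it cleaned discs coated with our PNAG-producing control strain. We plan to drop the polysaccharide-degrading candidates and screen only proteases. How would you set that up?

Your only evidence for dropping those candidates is a negative periodate result in S. epidermidis. In this species, biofilms that rely on PNAG can withstand periodate, likely because the oxidized polymer remains in one piece. A responsive control strain cannot exclude this, and protease sensitivity shows only that protein matters too. You could be discarding a useful ingredient.

Before narrowing the screen, do the following.

1. Soak washed replicate discs in dispersin B, which hydrolyzes PNAG, at 20 µg/ml for 30 minutes at 30°C. Include buffer-only discs and strains known to need and not need PNAG.
2. Repeat your protease and periodate soaks on separate discs from that batch.
3. Stain, subtract the bare-disc reading, and express removal as 100 × (1 − treated/control).

If each enzyme removes more than disc-to-disc variation explains, the matrix is mixed and both enzyme classes belong in your screen.

Experience with periodate differs, and some laboratories find it consistently effective. To learn whether it misleads on your plastic, look for isolates that resist it, detach with dispersin B and are positive on an anti-PNAG dot blot.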